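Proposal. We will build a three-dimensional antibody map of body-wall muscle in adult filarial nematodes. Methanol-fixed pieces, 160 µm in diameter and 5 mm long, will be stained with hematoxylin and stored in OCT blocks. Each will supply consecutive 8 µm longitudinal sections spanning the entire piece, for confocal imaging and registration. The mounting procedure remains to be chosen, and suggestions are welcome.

Review. The map requires a very elongated specimen to stay at one depth throughout. Embedding media do not enforce that. They lock a thread into whatever slant or curve it has at the moment of setting, and a neatly trimmed exterior conceals both.

Your pieces could yield 20 complete sections each, but a slant of 1° cuts that to about nine, and 2° to zero. You would be registering short ovals that migrate along the worm, or separate islands if it sags, and continuous muscle bands could appear to stop.

Please specify re-embedding on a pre-cut bed, so that the worm itself lies in the cutting plane. Section plain OCT on the chuck until the flat area exceeds the specimen, then fix the head angle and mark the chuck's orientation. Using the stain as a guide, recover the piece cold and remove its old OCT, since a lump underneath brings the slant back. Lay it down, softening it only enough to settle, and freeze it under chilled OCT without melting the bed. Retract, return the chuck to its mark, equilibrate and keep every section from first contact. The evidence for better sections is qualitative, and your antibodies need their own check, so compare staining on spares embedded each way.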